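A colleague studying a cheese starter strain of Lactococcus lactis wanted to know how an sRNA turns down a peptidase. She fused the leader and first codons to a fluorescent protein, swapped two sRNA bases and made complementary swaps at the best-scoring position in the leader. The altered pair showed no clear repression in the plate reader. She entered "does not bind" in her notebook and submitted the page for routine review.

First, search the whole leader and first codons for every other match to the swapped sRNA segment, hiding the best hit and accepting weak or wobble pairing. Those bases may contact two sites. If both are needed, her single repair would fail even at a correctly identified site.

She should compensate any candidates separately and in combination, then compare both sRNAs with empty vector on each reporter. A specificity switch confined to the combined reporter would implicate both sites. Until she has checked, the notebook should say "inconclusive".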